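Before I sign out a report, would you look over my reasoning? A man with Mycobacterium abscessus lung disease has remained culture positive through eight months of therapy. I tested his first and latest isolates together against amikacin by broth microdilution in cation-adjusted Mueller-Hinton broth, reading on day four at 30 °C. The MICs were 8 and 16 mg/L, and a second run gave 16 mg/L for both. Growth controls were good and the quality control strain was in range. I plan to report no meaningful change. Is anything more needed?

Your reading is sound, and you can sign it out. An unchanged broth MIC is unreliable in this species when the question is acquired durlobactam resistance. There, changes such as loss of the cell wall enzyme PonA1 can produce a large rise on agar that scarcely registers in liquid. You tested amikacin, which acts on the ribosome. Broth microdilution is its standard method and readily detects the usual high-level resistance caused by mutation in the 16S rRNA gene, so there is no reason to add agar testing.

Proceed in the normal way:

1. Divide the latest MIC by the first within each run. Your ratios are two and one, both within the expected variation of one dilution.
2. Interpret the values against your laboratory's current breakpoints. Under the CLSI criteria for rapidly growing mycobacteria, 16 mg/L or less is susceptible.
3. Report that the latest isolate is susceptible to amikacin, with no significant MIC change from baseline.

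If his cultures stay positive, test a later isolate by the same method. His clinicians can meanwhile review drug exposure, the other agents in his regimen and the extent of his disease.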